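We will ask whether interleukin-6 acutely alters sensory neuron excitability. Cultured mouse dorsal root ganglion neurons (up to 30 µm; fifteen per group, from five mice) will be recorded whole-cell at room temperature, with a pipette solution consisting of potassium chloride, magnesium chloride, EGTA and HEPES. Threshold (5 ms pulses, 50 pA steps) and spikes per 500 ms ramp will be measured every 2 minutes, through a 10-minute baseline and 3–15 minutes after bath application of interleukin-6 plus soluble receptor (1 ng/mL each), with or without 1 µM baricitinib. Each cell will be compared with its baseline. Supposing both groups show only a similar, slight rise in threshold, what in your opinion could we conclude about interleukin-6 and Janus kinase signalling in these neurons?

Let's start with what whole-cell recording assumes. A simple salt solution serves for studying channels that respond directly to voltage, but here we need an enzyme cascade to survive. Interleukin-6 acts through gp130 and Janus kinases, which need ATP, and our pipette contains neither ATP nor GTP.

How much does that matter? These small somata exchange nucleotides with the pipette within minutes, and we wait ten minutes before adding cytokine. Mitochondria may sustain some local ATP, but they are supplying an effectively infinite sink. We could well have disabled phosphorylation before testing it, leaving baricitinib nothing to inhibit.

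We also have drift from repeated stimulation and washout. That could easily produce a slight threshold rise, including through opening of ATP-sensitive potassium channels. Comparing each cell with its baseline cannot separate this from treatment, and both groups receive cytokine.

So we could conclude neither that interleukin-6 has no acute effect nor that it raises threshold independently of Janus kinases. The likeliest reading is rundown in cells with compromised signalling. We should repeat with perforated patch, or roughly 2–4 mM MgATP and 0.3 mM GTP in the pipette, include time-matched vehicle recordings, and confirm by phospho-STAT3 staining that this dose activates intact neurons.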